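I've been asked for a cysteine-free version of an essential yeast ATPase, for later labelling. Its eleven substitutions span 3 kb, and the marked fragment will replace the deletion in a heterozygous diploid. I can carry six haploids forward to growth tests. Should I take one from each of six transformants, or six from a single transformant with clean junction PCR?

Sibling isolates inherit one integration event, and this event happens with the original sequence close at hand. Distant changes can drop out in such circumstances, probably through recombination or repair against the original, and all descendants then share the loss.

If the wild-type chromosome restores a cysteine, six sister haploids could agree beautifully on normal growth. I'd call the protein functional without cysteines, and later label an unintended site.

I'll take six independent transformants, then, though that only improves my odds. Any of them can lose substitutions despite correct marker exchange and junctions, and I don't know how often. I'll sequence the entire gene from each haploid's genomic DNA and interpret growth only where all eleven changes are present. If cysteines keep reappearing, I'll move the complete allele and its promoter to a centromeric plasmid in the deletion haploid, recheck its sequence, and compare it with plasmid-borne wild type.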